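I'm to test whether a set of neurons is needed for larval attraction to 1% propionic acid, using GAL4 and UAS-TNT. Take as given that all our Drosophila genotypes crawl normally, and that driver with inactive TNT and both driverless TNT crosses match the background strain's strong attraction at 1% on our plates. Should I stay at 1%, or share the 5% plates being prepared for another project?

Paralysis is the obvious worry, but normal crawling disposes of it.

What makes me pause is that the working tool and its dummy arrive in different stocks, and a stock can have a phenotype of its own. Active UAS-TNT can apparently depress attraction without GAL4, even after backcrossing, which would make the neurons look more important than they are. That can justify a higher dose.

But it would have to show in the driverless active cross, and ours responds normally at this very concentration in this assay. There's nothing for a dose change to repair. Moving to 5% would also change the question, since different concentrations may use different pathways.

I'll stay at 1% and run the four genotypes together as usual, about 20 plates of 50 larvae each. I'll claim a requirement at that dose if the silenced group scores below both driver with inactive TNT and active TNT alone.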